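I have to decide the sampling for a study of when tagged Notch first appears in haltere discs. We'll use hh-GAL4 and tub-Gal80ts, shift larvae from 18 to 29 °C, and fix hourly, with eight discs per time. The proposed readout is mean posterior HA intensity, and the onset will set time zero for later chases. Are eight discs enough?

Before counting replicates, I should question using an average to date a beginning. Cells probably leave repression at different times, and a handful of early responders barely moves a mean. Here, dark posterior neighbours could dilute the first signal, so I'd date onset too late and start chasing protein that had already moved. More discs wouldn't fix that mismatch.

Wing discs show separate positive cells after only two hours, with Notch still in perinuclear endoplasmic reticulum. Halteres need checking, so I'll treat eight as a pilot, including unshifted controls. In full-depth, high-magnification stacks I'll count individual cells above anterior background and check their puncta against Calnexin. The earliest pulse giving isolated, ER-labelled cells will start my 18 °C chase, and the variation in counts between larvae will set the number of discs.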